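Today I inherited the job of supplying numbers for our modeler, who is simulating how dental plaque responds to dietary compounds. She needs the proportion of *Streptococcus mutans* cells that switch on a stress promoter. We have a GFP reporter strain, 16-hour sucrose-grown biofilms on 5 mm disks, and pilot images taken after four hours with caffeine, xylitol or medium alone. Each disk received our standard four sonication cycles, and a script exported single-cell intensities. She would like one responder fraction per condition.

I could threshold the exported intensities, but they describe only cells that came loose. Both compounds can strengthen a biofilm within four hours, apparently because stress induces GbpC, which attaches cells to matrix glucans. A routine adequate for controls can then leave large aggregates, which our script would skip. If responders are concentrated there, the model gets too low a fraction. That bias is an inference, so I'll look at the raw images and then test the preparation.

1. I'll grow spare disks for all three conditions. Including the treated ones matters most, because controls cannot tell me how much sonication they need.

2. I'll put each disk in 750 µl of buffered saline in an ice-cold cup horn, at full amplitude, for 4, 8, 12 or 16 cycles of 10 seconds on and 10 seconds off. Twelve is a reasonable first guess, although our instrument may differ.

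3. I'll capture no fewer than three transmitted-light fields for each sample and calculate aggregated fraction = area of objects larger than a pair ÷ total cell area. Area misses depth, so I'll take even a few thick clumps seriously.

4. I'll select the smallest cycle count that disperses the most resistant group. I expect that to be caffeine, but the images will decide.

5. I'll verify that all three groups have similarly little aggregation at that count. I'll also compare control colony counts and GFP brightness with their four-cycle values to make sure neither has dropped.

6. I'll repeat the experiment with that count for every disk, apply one intensity threshold based on untreated cells, and divide the cells above it by all cells measured in each biofilm.

Those are the fractions I'll send. If she also wants an indication of cohesion, I'll give separate disks the gentle routine that just disperses controls and score the aggregates left behind.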